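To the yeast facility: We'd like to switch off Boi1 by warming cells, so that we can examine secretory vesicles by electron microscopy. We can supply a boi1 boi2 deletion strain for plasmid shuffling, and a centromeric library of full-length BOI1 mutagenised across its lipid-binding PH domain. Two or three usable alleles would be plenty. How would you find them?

Thanks for the request. The switch you want to use also alters the protein's surroundings. Whenever a treatment can help a damaged protein as well as hurt it, the strongest dose may not give the cleanest shutoff. Warming raises PI(4,5)P2, which possibly assists a faulty PH domain, so screening only on the hottest plate could make good alleles look healthy.

Indeed, certain Boi1 pocket mutants stop growing at 35°C but manage at 37°C. After shuffling, we'll therefore replicate every primary plate to 26, 35 and 37°C, since retesting can't retrieve discarded colonies. At two days we'll pick anything that grows at 26°C and fails on either warm plate. We'll then spot candidates beside wild type at 26, 30, 35 and 37°C. For your microscopy, shift each allele to the temperature where it grows worst.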